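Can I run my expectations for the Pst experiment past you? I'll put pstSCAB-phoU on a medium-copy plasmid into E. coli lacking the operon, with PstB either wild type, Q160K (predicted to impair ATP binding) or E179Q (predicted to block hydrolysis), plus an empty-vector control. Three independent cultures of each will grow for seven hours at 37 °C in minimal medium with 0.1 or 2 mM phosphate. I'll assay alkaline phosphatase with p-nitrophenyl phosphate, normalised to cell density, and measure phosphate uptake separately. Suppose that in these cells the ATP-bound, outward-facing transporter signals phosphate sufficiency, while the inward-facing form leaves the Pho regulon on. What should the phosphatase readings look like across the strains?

Let's start with what makes the yellow colour. We are measuring accumulated PhoA, which is made when PhoB is active. The pathway defaults to on, and Pst with PhoU is needed to turn it off. Wild type can switch with phosphate supply, Q160K should stay inward-facing because it binds ATP poorly, and E179Q should bind ATP and remain outward-facing.

Now suppose a substitution simply destabilised PstB. We would lose repression and see high activity in both media, just as with empty vector. Missing protein therefore cannot explain a low E179Q reading, which requires an assembled signalling complex. It could mimic Q160K, and the uptake assay would not distinguish the two, since both absent and stalled transporters fail to transport. Losing that much protein through one substitution is possible, but nothing here points to it, and the predicted reading is the same. We would want a PstB blot of the membrane fraction before attributing that result to conformation.

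Could something else hide or supply the signal? Phosphate inhibits PhoA, but resuspending the cells in assay buffer leaves little behind, and the empty vector at 2 mM directly shows whether high activity is detectable. Other phosphatases contribute little at alkaline pH compared with induced PhoA. Neither effect should rival a regulatory change of tens of times or more.

So we expect wild type to read high at 0.1 mM phosphate, as growth depletes it, and low at 2 mM. Empty vector and Q160K should read high in both. E179Q should read low in both, near repressed wild type, although incomplete trapping could leave it somewhat higher. Both mutants should lack Pst-dependent uptake, with Pit transporters supplying background uptake and supporting growth. Our most telling result is E179Q staying off in low phosphate, because that separates signalling from transport.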